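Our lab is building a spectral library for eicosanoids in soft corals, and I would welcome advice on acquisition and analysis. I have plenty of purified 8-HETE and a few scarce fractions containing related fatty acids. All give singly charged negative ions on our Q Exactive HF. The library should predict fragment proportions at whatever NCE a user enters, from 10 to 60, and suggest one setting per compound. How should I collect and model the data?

Your library will probably need a lower prediction limit near NCE 18. The HF accepts smaller values, but eicosanoid spectra often stay nearly the same across them. Sampling there wastes scarce fractions, and a smooth curve can predict changes that never occur. A floor on the applied energy would explain this, although that is unproven.

First, find where the spectra start changing. Record replicates at 10, 18 and 20 for every compound, since the figure of 18 rests on limited evidence. When 10 and 18 are indistinguishable, nothing between them needs measuring. When they differ, include lower settings. When 20 is also indistinguishable, keep stepping upward.

Second, budget the material. Scan the plentiful 8-HETE from 10 to 60 in unit steps, taking about 15 to 20 scans each. For scarce fractions with an edge near 18, use 10, 18, 20, 22, 24, 27, 32 and 40. Add 50 and 60 if their entries must reach that far.

Third, extract each ion with a 5 ppm tolerance and convert it to a fraction of its scan's summed signal.

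Fourth, model the ions individually from the edge upward with a shifted log-normal curve:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

Here E is NCE, s is the scale, δ is the shift, and μ and σ set location and width. Require σ > 0 and E+δ > 0. Start bounded Levenberg-Marquardt fits from a grid of guesses and select the lowest Akaike information criterion. More than four distinct energies are necessary, and all plateau settings together supply just one.

Fifth, graph residuals against energy, watching for trends at either extreme. Dense series should generally fit within 0.1 in relative intensity.

Finally, suggest the setting above the edge where the product of the chosen fragments' curves peaks. For requests below the edge, display the measured plateau spectrum, and mark any crossover that has already happened there as unresolved.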